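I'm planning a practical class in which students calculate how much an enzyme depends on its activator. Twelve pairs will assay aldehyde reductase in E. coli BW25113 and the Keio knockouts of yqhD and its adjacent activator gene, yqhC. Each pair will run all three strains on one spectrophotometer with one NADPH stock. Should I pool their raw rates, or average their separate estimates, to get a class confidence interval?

Most people would worry about differences between benches, but each pair has all three strains, so those largely cancel in a ratio.

Before choosing the statistics, notice that every estimate inherits the same assumption, that removing one component spared the one beside it. If both were damaged, the first is awarded the whole defect, and repetition merely narrows the interval around that error. Cell biologists face this with ATG2A mutants intended to stop lipid transfer between membranes. Some may also fail to hold the membranes together, and no number of agreeing clones separates the explanations.

In your case the assumption is known to be false. The Keio yqhC strain, JW5849, is also missing the start of yqhD. Your students would be comparing two strains with a broken reductase, and confidently reporting dependence near 100% regardless of the real value.

Leave time before term to replace it. Use the construction primers to map what each library strain has lost, then make an internal yqhC deletion that preserves yqhD and the intergenic DNA. Sequence the junctions, and check that a plasmid carrying only yqhC reverses any defect. Have each pair grow its own cultures and calculate (parent − new yqhC mutant)/(parent − yqhD mutant), which assumes equal background from other enzymes. Base your interval on those twelve estimates.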